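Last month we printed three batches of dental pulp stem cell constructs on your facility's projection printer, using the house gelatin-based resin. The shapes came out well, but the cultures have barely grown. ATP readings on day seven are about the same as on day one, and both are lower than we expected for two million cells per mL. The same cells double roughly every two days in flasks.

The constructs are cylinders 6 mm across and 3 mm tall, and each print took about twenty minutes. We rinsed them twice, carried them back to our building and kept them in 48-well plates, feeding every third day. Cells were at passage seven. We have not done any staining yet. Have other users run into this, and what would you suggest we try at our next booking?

My best bet is that many cells are lost during printing and the survivors are then short of oxygen in a thick, tightly crosslinked gel. I can't speak for other users' runs, but this is a common pattern with projection printing. Growth is also normally slower in gels than in flasks.

Before booking, cut a construct vertically and stain it with calcein AM and ethidium homodimer if you have any left. Otherwise, do this on days one and seven of the next run, imaging just beneath the cut face.

1. Widespread death on day one points to printing stress from twenty minutes in resin and light. Print 1 mm discs, which should take about a third as long, and add cells just before starting. Wash three times for five minutes, transport in warm medium and change it again after an hour.
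2. A live rim with a dead core points to limited diffusion, which is plausible at 3 mm. The thinner discs help here too. Use 24-well plates with 1 mL of medium and feed every two days.
3. Live cells that remain round on day seven suggest the network is too tight. Try the lowest exposure that holds the shape, or a softer resin, such as 5 to 7% GelMA.
4. Plenty of live, spread cells would implicate the ATP assay, since intact gels lyse poorly and residual photoabsorber can reduce the signal. Mince the gels, use a reagent intended for 3D cultures and check recovery of an ATP spike with a cell-free construct.

At the next booking, I'd compare your current cylinders with thin discs at standard and reduced exposure, using three of each per assay and time point. Also hold some cells in unexposed resin for twenty minutes, then wash and plate them to test the resin alone. Passage seven is a lesser concern given their doubling time.

If growth stays poor, seeding cells onto washed, porous printed scaffolds is a good fallback.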